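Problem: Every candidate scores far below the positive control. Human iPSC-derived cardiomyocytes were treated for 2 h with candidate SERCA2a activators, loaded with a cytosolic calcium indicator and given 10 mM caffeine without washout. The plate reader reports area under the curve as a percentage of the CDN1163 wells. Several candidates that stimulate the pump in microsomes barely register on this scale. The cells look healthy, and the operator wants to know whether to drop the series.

Possible cause: The control may be clearing calcium slowly. In HL-1 cells, CDN1163 raises the peak but can also prolong half-decay tenfold or more at high doses, which greatly enlarges the area. Activators can raise the peak without doing this. Decay in caffeine depends mainly on the Na⁺/Ca²⁺ exchanger, so slowing suggests a second action.

Check: Overlay the control and vehicle traces. The evidence comes from one cell line, and your cardiomyocytes may differ. For every well, subtract baseline from peak to get ΔF, then measure the time from the peak until half of ΔF has gone. If the recording ends first, report a lower bound and record for two to three minutes next time.

Fix: Replace the area score with 100 × ΔF / mean ΔF of that plate's vehicle wells. Avoid scaling to CDN1163's peak, which may also be inflated, and use it only to confirm responsiveness. Set aside doses that more than double vehicle half-decay, adjusting this provisional limit to your replicate scatter. Keep candidates that give taller peaks with normal decay.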